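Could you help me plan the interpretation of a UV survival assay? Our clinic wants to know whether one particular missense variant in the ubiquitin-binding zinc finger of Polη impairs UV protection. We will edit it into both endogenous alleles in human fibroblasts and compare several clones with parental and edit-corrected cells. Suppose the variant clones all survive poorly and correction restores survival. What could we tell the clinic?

Tell them that the variant impairs UV protection in these fibroblasts. A point mutant can mislead when it stands in for loss of the whole zinc finger, because ectopically expressed Polη point mutants can rescue deficient fibroblasts much worse than a nuclear-targeted truncation lacking the domain. Your clinic is asking about the variant itself, so any harm it does to abundance or chromatin accumulation is part of the answer. You need no truncation. Normalize each clone to its unirradiated control, compare the curves across independent repeats, and report the defect for that variant.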